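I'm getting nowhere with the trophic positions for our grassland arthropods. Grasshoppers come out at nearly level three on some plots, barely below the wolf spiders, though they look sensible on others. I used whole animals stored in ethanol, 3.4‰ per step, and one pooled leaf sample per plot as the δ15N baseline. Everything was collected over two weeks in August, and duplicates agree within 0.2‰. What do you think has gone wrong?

I suspect your pooled leaves don't represent what the grasshoppers eat. Plants within a plot can differ by several per mil, so a pool rich in legumes, or grasshoppers favouring enriched plants, could add a whole apparent level.

A low baseline lifts spiders and grasshoppers equally, though, so plot their raw δ15N and the leaf values by plot. If only the leaves drop on the odd plots, blame the pool. If the gap between the animals also shrinks, consider these:

- The grasshoppers may be selecting enriched plants while the spiders eat other prey, such as springtails and leafhoppers. Analyse the main plants separately, with three to five replicates each, and add those prey. In some dry grasslands, though not all, C4 herbs run higher in δ15N than their C3 neighbours, so if the odd grasshoppers are also high in δ13C, check for that gap and weight the baseline by diet.
- The species mix may differ between plots. Split by species and stage, and check for bush crickets, which are often omnivorous. Some true grasshoppers scavenge too.
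- Gut contents and variable enrichment may contribute. Run hind leg muscle, and try 2 to 3.4‰ per step, although no single value will remove differences between plots.

Ethanol has little effect on δ15N, so I wouldn't chase that.

If you can't resample, use a known herbivore from each plot as level two, or report raw differences. Amino acid δ15N on a few stored grasshoppers from odd and normal plots would estimate trophic position without needing the leaves.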